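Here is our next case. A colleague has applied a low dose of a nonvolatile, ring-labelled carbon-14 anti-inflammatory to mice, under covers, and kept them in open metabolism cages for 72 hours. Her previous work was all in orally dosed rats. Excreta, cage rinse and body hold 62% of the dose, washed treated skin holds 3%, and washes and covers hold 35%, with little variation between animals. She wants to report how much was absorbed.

When would we distrust that sum? Mice can exhale absorbed label as CO₂ even when rats hardly do, and open cages let it escape. But any such escape leaves a hole in the balance. Add up her numbers: 62, 3 and 35 make 100. Recovery is essentially complete, so there is no room for an exhaled amount that would matter beside 62%. She can go ahead in the ordinary way, reporting 62% absorbed and another 3% in skin as potentially absorbable. She has no need to repeat the work with air traps.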